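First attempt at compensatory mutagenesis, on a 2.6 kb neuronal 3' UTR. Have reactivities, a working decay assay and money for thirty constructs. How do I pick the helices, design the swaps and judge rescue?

I'd test four helices with two independent sets each of 5' mutant, 3' mutant and compensatory double. That takes 24 constructs, leaving six for wild type, a known destabilizing control and follow-up.

Fold in RNAstructure with and without your reactivities, setting no maximum pairing distance. From the SHAPE model, favor helices with low reactivity, low entropy, pairing probabilities above 0.9 and conserved pairing. Rank long-range helices found only without SHAPE separately, and give one slot to the most probable conserved one, even if a strand is reactive or has a local partner. It's a riskier bet, but reactivities reflect the dominant conformation and can hide transient or protein-dependent pairings. If you haven't localized the decay element, spend six constructs on roughly 430 nt deletions first and test three helices, since well-folded needn't mean functional.

For the swaps:

- Exchange three or four central Watson-Crick pairs across the helix, preserving GC content in the double. Long stems may need more.
- Leave that helix's loops, bulges and G-U pairs alone.
- Avoid creating or destroying miRNA sites, AU-rich elements, splice sites or poly(A) signals.
- Refold every design without the wild-type reactivities, checking that singles break and doubles recover.

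Order the singles first, and buy doubles only where both shift decay in the same direction.

Measure half-lives in at least three independent experiments and express them relative to wild type. Independent defects predict a double near the product of the singles. I'd call it rescue, even if partial, when the double is significantly closer to wild type than that product and both singles, ideally in both sets. If only one arm matters, suspect a sequence motif. If a double fails, probe it before rejecting the helix, because it may have misfolded.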